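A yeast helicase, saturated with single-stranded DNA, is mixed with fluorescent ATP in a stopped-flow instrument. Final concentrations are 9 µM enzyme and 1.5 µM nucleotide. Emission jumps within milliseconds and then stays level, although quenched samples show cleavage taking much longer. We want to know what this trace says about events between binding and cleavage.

Take free nucleotide as the baseline. Fast binding raises the signal by fT × ΔFT, the fraction of triphosphate bound times its enhancement. After reaction, the signal is the corresponding diphosphate term, fD × ΔFD.

If a slow conformational change precedes fast cleavage and release, all three appear as one phase. Its amplitude is the difference between those levels:

A ≈ fD × ΔFD − fT × ΔFT.

With enzyme in excess, mass action gives fD ≈ [E]/([E] + Kd).

Suppose fT is 1 and ΔFD is 1.25 times ΔFT. Then A vanishes at fD = 0.8, which here requires a Kd of only 2.25 µM. Weaker binding inverts the phase. A level trace therefore cannot exclude the step.

It follows that you should choose a rapidly binding, hydrolyzable analog whose diphosphate Kd is far below [E]. Obtain Kd = koff/kon from kobs = kon[diphosphate] + koff, checking koff by ADP chase.

Because cleavage inherits the rate of any slow preceding step, matching rates cannot establish order. Use ATPγS with the same label. A slow phase that persists with verified negligible hydrolysis supports a change before cleavage.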